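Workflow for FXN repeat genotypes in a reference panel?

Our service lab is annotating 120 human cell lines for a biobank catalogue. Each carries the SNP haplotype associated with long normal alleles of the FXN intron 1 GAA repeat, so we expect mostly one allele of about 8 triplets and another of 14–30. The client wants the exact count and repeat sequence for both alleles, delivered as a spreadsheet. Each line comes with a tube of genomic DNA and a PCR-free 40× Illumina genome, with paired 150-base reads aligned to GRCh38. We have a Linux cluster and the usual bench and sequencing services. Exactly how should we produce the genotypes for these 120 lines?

Thirty triplets occupy 90 bases, so it is natural to assume that 150-base reads will contain the answer and that a repeat caller can finish the job. An exact sequence, however, requires several accurate reads that cross the whole repeat and anchor on both sides. Let us count how many we would get.

At 40×, each allele has about 20× coverage. With ten anchoring bases on each side, a 90-base repeat leaves about 40 usable starting positions, giving five or six reads. But this repeat sits inside an Alu element, directly beside a run of roughly 16 mostly adenine bases. Crossing that too leaves about three reads, before losses from poor quality or ambiguous mapping. Paired mates help with placement, but cannot repair miscalled bases. The eight-triplet alleles should be fine, while some of the longest will have little or no direct support.

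A caller can still return a plausible count for those lines, which makes the weakness easy to miss. It may also overlook interruptions in the GAA pattern, and the client asked for sequence. Moreover, expansions arise on this haplotype, so a few alleles could exceed the expected range.

Fortunately, we have DNA. Capillary sizing gives no sequence, and Sanger traces overlap when alleles differ in length. Accurate long reads separate the alleles molecule by molecule, and all 120 samples fit in one run. PCR stutter is manageable at these lengths with deep coverage, although a very long allele could fail to amplify.

Amplify the locus by barcoded long-range PCR, with primers in unique sequence outside the Alu, and sequence the pool with PacBio HiFi. Report each allele's modal count and consensus sequence from hundreds of reads. Because dropout is a risk, check apparent homozygotes against their Illumina reads and mark conflicts as unresolved. I am confident this will give exact genotypes for nearly all lines.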